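Whatever a reagent cannot reach tends to be undercounted. I read that proteins clumped on silica beads give fewer identifications after overnight room-temperature digestion than after a brief, hot protocol, possibly because the clumps stay closed. The recovered fragments look well digested, but say nothing about what remains behind.

Likewise, bacterial clusters in water pipes can stain only on the outside, probably because dye penetrates poorly. Their measured volume can stay flat while cells multiply. Both methods seem to report just the accessible portion.

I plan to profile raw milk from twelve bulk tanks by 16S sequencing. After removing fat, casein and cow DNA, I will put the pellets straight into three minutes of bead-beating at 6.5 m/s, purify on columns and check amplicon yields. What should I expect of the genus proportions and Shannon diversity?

My DNA also starts enclosed, and whatever stays enclosed goes uncounted. Cell walls correspond to the clumps and clusters, and good yield to those reassuring fragments. Specifically, beating alone can give less Staphylococcus and Streptococcus and lower diversity than beating after enzymes, probably because some walls survive.

I will digest first with lysozyme and 100 U mutanolysin at 37 °C, then proteinase K at 55 °C, for 30 minutes each. Labs' results are mixed, so I will compare replicate profiles with and without digestion. Since harder beating needn't be more accurate, I will try gentle and hard settings on a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, keeping whichever lands nearer its known composition.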